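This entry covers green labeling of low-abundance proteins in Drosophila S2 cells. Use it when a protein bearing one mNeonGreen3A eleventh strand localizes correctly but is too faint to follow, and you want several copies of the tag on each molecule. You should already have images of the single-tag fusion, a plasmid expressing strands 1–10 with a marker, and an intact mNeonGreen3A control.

1. Cut every repeat back to residues 1–13, keeping five-residue glycine-serine spacers. Full-length repeats add little signal, probably because they stick together. The discarded aspartate and two methionines are dispensable, and modeling, which is not proof, implicates the methionines.

2. Prepare variants with one or two aspartates added to each repeat, with or without tyrosine replacing phenylalanine 12. Charge and polarity may keep the strands apart.

3. Fuse each array to a folded carrier such as H2B, because free arrays are dim.

4. Test the variants as arrays beside the native array. This matters because a strand that works alone can fail when repeated.

5. Encode a reference fluorophore on the tag transcript to correct for expression. Use fourfold excess large-fragment plasmid at constant total DNA so that partner is plentiful.

6. Calculate B, the median split-to-reference ratio in marker-positive cells, and the gain B(n)/B(1). Compare B with the intact control, since weak single tags exaggerate gain.

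7. Check the emission spectrum and inspect strongly expressing cells, because even improved arrays can aggregate.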